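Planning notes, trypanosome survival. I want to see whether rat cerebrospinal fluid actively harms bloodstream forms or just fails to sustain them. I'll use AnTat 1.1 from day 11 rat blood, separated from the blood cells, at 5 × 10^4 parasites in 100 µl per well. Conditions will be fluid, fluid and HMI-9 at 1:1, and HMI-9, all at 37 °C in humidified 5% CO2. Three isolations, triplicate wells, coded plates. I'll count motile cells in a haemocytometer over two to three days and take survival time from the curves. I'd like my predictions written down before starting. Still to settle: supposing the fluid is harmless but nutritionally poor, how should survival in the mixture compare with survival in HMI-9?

HMI-9 is a very rich medium, with roughly 20 to 25 mM glucose, abundant amino acids, added purine and thiols, and at least 10% serum. Cerebrospinal fluid is isotonic and bicarbonate-buffered, so mixing the two leaves salts and pH about right under 5% CO2.

Could halving the nutrients shorten survival by itself and mimic toxicity? Something would have to run short within three days. The mixture still holds over 10 mM glucose, whereas around a million parasites per ml would use roughly 1 to 2 mM a day. Half-strength serum and supplements should also be ample over this period. Starting at 5 × 10^5 per ml, these pleomorphic cells are more likely to be limited by density-driven arrest and the short life of stumpy forms, which applies to both conditions.

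Prediction: if the fluid is harmless but poor, survival in the mixture should be about the same as in HMI-9, with earlier death only in neat fluid. Survival in the mixture falling well towards that in neat fluid, across all three isolations, would point to active harm.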